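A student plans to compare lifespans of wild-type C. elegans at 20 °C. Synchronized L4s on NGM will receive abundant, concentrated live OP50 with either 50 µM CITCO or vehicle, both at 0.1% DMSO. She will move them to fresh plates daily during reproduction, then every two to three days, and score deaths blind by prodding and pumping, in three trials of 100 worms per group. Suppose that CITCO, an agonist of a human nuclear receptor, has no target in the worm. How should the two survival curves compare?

The food is alive, so a compound with no target in the worm could still act through the bacteria. If CITCO slowed OP50 growth enough to leave the worms short of food, dietary restriction could lengthen their lives. That would require both appreciable antibacterial activity at 50 µM and a food supply that depended on growth on the plate. There is no particular reason to expect the first from a ligand for the human constitutive androstane receptor, and the design removes the second. The bacteria are supplied already concentrated and in excess, and the worms move to fresh plates every one to three days. Even a lawn that grew more slowly would hold far more than they could eat, so dietary restriction is not a realistic outcome.

The two survival curves should therefore essentially overlap. Both groups receive the same 0.1% DMSO, temperature and handling, and blind scoring keeps expectations from influencing when a worm is called dead. Each curve should show little early death, followed by a sigmoidal decline, with a median of roughly two to three weeks and the last survivors dying at roughly four weeks.

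With 100 worms per group, medians may differ by a day or so in an individual trial, but the direction should not be consistent across trials. A log-rank test stratified by trial should show no significant effect of CITCO, with a hazard ratio close to one.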